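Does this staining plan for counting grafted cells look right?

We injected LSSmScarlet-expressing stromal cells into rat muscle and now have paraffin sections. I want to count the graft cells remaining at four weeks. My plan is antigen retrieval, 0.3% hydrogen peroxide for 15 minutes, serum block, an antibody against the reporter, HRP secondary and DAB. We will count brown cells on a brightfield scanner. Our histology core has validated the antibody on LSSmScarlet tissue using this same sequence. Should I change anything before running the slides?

Run it as written. Peroxide causes trouble when you need LSSmScarlet's own fluorescence, which even 0.3% for 15 minutes can wipe out. Your counts come entirely from antibody binding and DAB under brightfield, so it makes no difference whether the protein still glows. Only the epitope has to survive, and your core has already confirmed that under these conditions. Keep the block, since it suppresses brown background from blood in the muscle. Include your usual ungrafted and no-primary controls, and count the cells as planned.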